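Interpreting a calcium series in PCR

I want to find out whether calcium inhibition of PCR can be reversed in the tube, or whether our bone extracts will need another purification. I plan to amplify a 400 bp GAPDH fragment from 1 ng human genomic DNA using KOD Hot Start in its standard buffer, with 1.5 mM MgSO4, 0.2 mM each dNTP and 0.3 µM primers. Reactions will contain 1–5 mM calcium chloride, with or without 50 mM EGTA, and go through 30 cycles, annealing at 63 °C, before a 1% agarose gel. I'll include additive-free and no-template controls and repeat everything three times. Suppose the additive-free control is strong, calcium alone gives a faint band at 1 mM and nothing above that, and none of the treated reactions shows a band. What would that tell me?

Let's line up the tubes and ask what differs between them. Calcium alone against the additive-free control isolates calcium chloride, so we have shown inhibition. The treated tubes, though, lose free calcium and also gain 45–49 mM of spare EGTA. No control contains that, so its effects cannot cancel.

Could the spare EGTA take our magnesium? It strongly prefers calcium, so we might expect only a small loss of yield. But once the calcium is bound, what matters is its affinity for magnesium itself. Around pH 7.5–8, the apparent dissociation constant is roughly one to several millimolar. Even allowing for shifts during heating, a thirtyfold excess should bind most of our 1.5 mM magnesium, and the 0.8 mM total dNTPs compete for the rest. We need something approaching 1 mM free and would have roughly 0.1 mM. That is enough of a shortfall to stop amplification.

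We also bring in roughly 100 mM or more of sodium or potassium with neutralized EGTA, which could inhibit KOD by itself. Now look at the 1 mM calcium pair: we have a faint band without treatment and none with it. The treatment made things worse, and we would expect the same blank lanes even if it captured all the calcium.

So this result tells us that calcium inhibits and that 50 mM EGTA is unsuitable, but not whether inhibition is reversible or the extracts need more purification. We should repeat with pH-adjusted EGTA about equal to the calcium or up to 1 mM above it, try roughly 1.5–3 mM MgSO4, and include EGTA without calcium at each dose. Since calcium binding releases protons, we should check the final pH too. Rescue is likely under those conditions, and we can then test it on bone extracts spiked with control DNA before deciding on another purification.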